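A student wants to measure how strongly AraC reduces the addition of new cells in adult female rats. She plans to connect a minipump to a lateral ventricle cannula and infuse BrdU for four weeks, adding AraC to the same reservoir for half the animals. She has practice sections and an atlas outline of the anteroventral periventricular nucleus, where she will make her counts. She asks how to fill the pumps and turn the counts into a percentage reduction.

Start with what produces a counted cell. A progenitor must copy its DNA while BrdU is present, and its offspring must survive until the tissue is collected. Let N be the number of surviving new cells without AraC, and let p be the fraction labeled and detected. The expected control count is pN.

If AraC removes a fraction k of these cells, and p is similar between groups, the treated count is pN(1 − k). Dividing cancels pN and gives:

k = 1 − (mean AraC count ÷ mean vehicle count).

This is useful only when the drugs reach the progenitors. For lateral regions such as the medial amygdala, ventricular delivery appears to leave both p and k near zero, even after four weeks. That evidence is qualitative, but it is reason to give BrdU systemically and test suppression separately for such targets.

Her nucleus, however, borders the third ventricle, which receives fluid from the lateral ventricles. It lies in the territory where co-infusion works, so she can follow her plan.

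1. She prepares 4.5 µg/µL BrdU in artificial cerebrospinal fluid, including 33 µg/µL AraC for the treated group.
2. She infuses at 0.11 µL/h for 28 days. The daily volume is 0.11 × 24 = 2.64 µL, which carries about 12 µg of BrdU and, in treated rats, 87 µg of AraC.
3. She counts labeled cells in matched sections, blind to treatment, and obtains one value per rat.
4. She puts the group means into the formula and multiplies by 100. In adults, she can expect to lose well over half of the labeled cells.

The result is the reduction in her nucleus. Other periventricular regions will be suppressed too, so any later change in function could not be assigned to this nucleus alone.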